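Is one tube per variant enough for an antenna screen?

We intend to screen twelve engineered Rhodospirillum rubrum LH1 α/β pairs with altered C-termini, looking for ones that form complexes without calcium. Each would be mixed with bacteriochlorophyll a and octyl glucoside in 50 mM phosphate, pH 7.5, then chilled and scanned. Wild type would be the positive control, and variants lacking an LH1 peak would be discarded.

Best answer: A quick pass like that could discard the very variants you want, even with a perfect wild-type control. Wild type says too little about what an engineered pair tolerates.

Your phosphate has an ionic strength of about 0.12 M. Half that can leave no detectable calcium-free assembly of Rhodobacter sphaeroides polypeptides carrying Thermochromatium tepidum C-termini, although they assemble weakly near 0.02 M. The likeliest reading is that ionic strength pushes a poor yield out of sight. For your variants, low salt is a cheap precaution.

Work out half the sum of each ion's molarity times its squared charge, chelators included, and stay near 0.02 M. Unsalted 50 mM Tris, pH 8.5, is one option. It also lets you add calcium, which phosphate precipitates.

Give each matched pair three tubes: buffer alone, 5 mM CaCl₂, and 15 mM NaCl to match the added ionic strength. Chill to 4 °C and scan. Keep every variant with even a small calcium-free peak, and run a salt series on it before moving to a saltier buffer.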